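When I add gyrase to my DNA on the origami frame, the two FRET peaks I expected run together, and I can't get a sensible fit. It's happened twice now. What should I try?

My best guess is that gyrase is switching between wrapped and unwrapped states within your observation time, which averages the peaks. Rebin your existing data more finely, or run burst variance analysis. Excess variance supports exchange, in which case try cooling the sample and fitting a dynamic model.

If that shows nothing, check these in order:

1. The binding states may be mixed. Titrate gyrase to saturation without ATP, then add 1 mM ADPNP to see whether one state dominates.
2. Protein and origami together may add background between the peaks. Try gyrase on the same DNA without the frame. If the filling-in vanishes there but stays constant across your origami conditions with protein, fit it as a third Gaussian of fixed area.
3. Gyrase may be touching a dye. Compare lifetimes and anisotropies with and without protein, and move any affected label.
4. The stock may fluoresce. Measure it alone and repurify if necessary.

If the overlap persists, fix the unbound peak's position and width from DNA alone and fit the titration globally.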